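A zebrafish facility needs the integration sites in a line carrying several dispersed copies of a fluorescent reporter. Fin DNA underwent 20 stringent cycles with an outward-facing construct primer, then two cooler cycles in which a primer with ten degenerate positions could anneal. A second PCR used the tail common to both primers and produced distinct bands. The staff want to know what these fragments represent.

Copying T construct ends for L cycles gives TL strands. If degenerate priming has probability p, these yield TLp junctions. The genome's N competing site pairs each require two events, yielding Np². Thus junctions/background ≈ TL/(Np), which reamplification roughly preserves.

Counting sites alone omits p. If N is 100 times TL, junctions still dominate when p is well below 1%. Keep p small by allowing only one to three cool cycles, and expect integration junctions. This model is inferred from maize work, so verify with single-primer controls and sequenced clones.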